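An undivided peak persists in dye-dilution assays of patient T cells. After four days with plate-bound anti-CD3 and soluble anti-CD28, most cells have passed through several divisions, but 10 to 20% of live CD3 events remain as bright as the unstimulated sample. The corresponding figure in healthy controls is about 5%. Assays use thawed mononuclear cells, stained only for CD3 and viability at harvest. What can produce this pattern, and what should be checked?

The likeliest explanation is that the patient has more T cells that respond poorly to this stimulus, particularly CD28-negative, often CD57-positive, memory CD8 cells. These accumulate with age, CMV and chronic immune stimulation. An excess of γδ cells can look similar. Repeat with CD4, CD8, TCRγδ, CD57 and CD25 at harvest, and measure CD28, CD45RA and CCR7 before stimulation, since activation changes them.

Next comes thaw damage or a slow start, especially if patient blood waited longer before freezing. Compare post-thaw viability, rest the cells overnight, match T cell numbers, and read at days 4 and 6 against similarly handled, age-matched controls. Undivided cells that are large and CD25-positive have been activated and may simply be late.

If they stay small and CD25-negative, compare CD3/CD28 beads, added IL-2 at 50 to 100 IU/mL, and PMA with ionomycin. Rescue by beads suggests inadequate contact or signal strength, by IL-2 limited costimulation or anergy, and by PMA with ionomycin alone a proximal signaling problem. If the peak persists without a subset explanation, sort divided and undivided cells and test for mosaicism in any candidate gene.

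Calculate the fraction of starting cells that divided, too. Responders multiply, so 10 to 20% undivided at harvest can represent half or more of the original population.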